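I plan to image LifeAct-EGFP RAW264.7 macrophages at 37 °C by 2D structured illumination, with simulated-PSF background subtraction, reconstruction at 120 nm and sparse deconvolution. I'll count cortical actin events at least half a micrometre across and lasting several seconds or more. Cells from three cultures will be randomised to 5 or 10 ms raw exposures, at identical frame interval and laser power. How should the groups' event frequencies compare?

Halving the exposure halves the photons in each raw frame, so the 5 ms group will have roughly 30% lower signal-to-noise if shot noise dominates. The question is whether that difference can reach the events you are counting.

Reconstruction, background subtraction and sparse deconvolution can turn noise into puncta or honeycomb patterns, and will do so more readily in dimmer data. However, those features are mostly near the 120 nm resolution scale, and the noise behind them changes independently between frames. Your smallest event is about four resolution elements wide, or roughly seventeen in area, and must persist for seconds. Provided that spans several frames, noise is very unlikely to imitate it. Motion artefacts should also be small: nine raw exposures total 45 or 90 ms, during which actin moving at roughly 0.1 µm/s travels under 10 nm. Conversely, a real LifeAct structure that large pools enough photons to be detected at either exposure in reasonably expressing cells.

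The 10 ms group also receives twice the light, assuming the laser is gated to the exposure. Bleaching could hide late events, or photodamage could slow the cortex, but either would have to be substantial to alter counts of such large features. That is unlikely with millisecond EGFP exposures in ordinary short recordings, and comparing early and late counts within your movies would reveal it.

I would expect about the same event frequency in both groups, expressed per cell area and time with the same processing and counting criteria. The 5 ms images may look grainier and show more fine speckle, but that should contribute little to counts of half-micrometre events lasting several seconds.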